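A test run at one setting underrates candidates whose best setting lies elsewhere. Pectate lyases, for example, soften leaves by attacking their cell walls. Their preferred pH varies widely, so in one shared buffer a potent enzyme may seem almost inert. Each needs testing at its preferred pH, beside a buffer-only control.

Exercise.

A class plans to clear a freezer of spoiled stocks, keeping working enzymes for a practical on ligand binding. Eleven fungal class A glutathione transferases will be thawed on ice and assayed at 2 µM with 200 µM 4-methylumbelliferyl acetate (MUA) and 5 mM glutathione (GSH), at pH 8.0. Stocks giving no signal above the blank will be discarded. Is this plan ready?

Solution. The stocks are different enzymes facing a common pass mark in a common mixture, so a poor fit can pass for damage. GSH concentration here does what pH does to the lyases, and sound stocks could be thrown away.

The plan needs amending. Such isoforms can cleave MUA at a low rate with no GSH. Supplying it raises the rate for some, but abolishes detectable activity in others. No full profile is needed to begin: assay each stock with and without 5 mM GSH, reading every minute for an hour. Prepare two enzyme-free blanks, since GSH attacks MUA directly. Retain stocks that clearly exceed the appropriate blank in either test, and base the practical on ligand inhibition of the GSH-free reaction.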